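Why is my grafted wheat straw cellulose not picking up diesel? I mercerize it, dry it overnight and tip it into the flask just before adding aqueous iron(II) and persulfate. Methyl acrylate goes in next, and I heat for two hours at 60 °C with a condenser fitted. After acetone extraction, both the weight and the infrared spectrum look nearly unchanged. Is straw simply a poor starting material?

Don't give up on straw until you have tried reswelling it. Your weight and spectrum indicate that little polymer attached. Mercerized cellulose can lose nearly all its reactivity on drying, probably because the grafting sites become shut inside collapsed pores.

Stir half a gram in 100 mL of water for a full day at room temperature, then run your reaction in the same liquid, in a hood. Keep iron and persulfate at a 1:1 molar ratio. People may suggest that oxygen or iron is consuming your radicals, but nitrogen is unlikely to help with your setup, and less iron can make matters worse.

Extract until the dry weight is steady and calculate 100 × (final weight − initial weight) / initial weight. Look for growth near 1735 cm⁻¹ relative to your mercerized straw, because leftover hemicellulose absorbs there too. Aim for roughly 90% grafting, since lightly grafted fiber may take up no diesel.

This advice rests on limited evidence from another fiber, so check it with replicate soaked and unsoaked portions of your own.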